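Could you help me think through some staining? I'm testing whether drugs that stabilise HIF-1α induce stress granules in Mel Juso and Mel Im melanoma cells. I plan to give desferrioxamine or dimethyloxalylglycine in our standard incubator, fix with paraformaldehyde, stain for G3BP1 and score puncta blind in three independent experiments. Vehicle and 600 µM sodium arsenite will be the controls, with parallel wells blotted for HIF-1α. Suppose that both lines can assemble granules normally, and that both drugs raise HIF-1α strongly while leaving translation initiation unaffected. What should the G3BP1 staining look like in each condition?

I start from what G3BP1 reports. It condenses into granules when translation initiation stalls and mRNAs released from polysomes accumulate. Raising HIF-1α does not itself supply that RNA, so with initiation unaffected, I have no reason to expect granules.

Do the drugs' other actions change that? Desferrioxamine chelates iron, affecting DNA synthesis and mitochondrial function, while dimethyloxalylglycine inhibits many 2-oxoglutarate-dependent enzymes and can alter respiration. Neither reproduces oxygen shortage, which, when severe, can inhibit initiation through eIF2α phosphorylation and reduced mTOR signalling. But these differences would affect granules mainly through initiation, which is unchanged here. The question also concerns the drugs themselves, so this only limits extrapolation to real hypoxia.

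I also consider the solvent and handling. Concentrated DMSO, a large osmotic shift or acidification from hydrolysed dimethyloxalylglycine could stress cells. Ordinary doses in buffered medium, with DMSO at roughly 0.1 to 0.5%, should fall well short of that, and the matched vehicle covers the solvent. Oxygen exposure during washing is no real concern either, because the drugs act in air and there is no reoxygenation step.

Could the staining hide granules? Paraformaldehyde followed by permeabilisation preserves them well, and brief washes are too short for substantial disassembly. The arsenite wells go through the same steps and would expose a fixation or antibody failure.

In both Mel Juso and Mel Im, I expect diffuse cytoplasmic G3BP1 with vehicle, desferrioxamine and dimethyloxalylglycine, with only occasional granule-positive cells despite strong HIF-1α bands in the drug-treated wells. Arsenite at 600 µM for about 30 to 60 minutes should produce multiple bright cytoplasmic puncta in most cells. That pattern would show that stabilising HIF-1α with these drugs is insufficient to induce stress granules under these conditions.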